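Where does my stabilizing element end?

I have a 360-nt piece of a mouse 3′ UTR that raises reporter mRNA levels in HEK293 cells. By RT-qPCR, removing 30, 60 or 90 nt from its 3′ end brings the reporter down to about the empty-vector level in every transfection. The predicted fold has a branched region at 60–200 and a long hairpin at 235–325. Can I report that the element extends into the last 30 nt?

Not yet. All three constructs keep some or all of that hairpin. A dispensable structure, once disturbed, may mispair with the core and disable it, so a shorter RNA can work where longer ones fail. Even your cut outside the stem could alter folding, and repeat transfections would reproduce the same fault.

Remove the hairpin completely by ending constructs at 230, 222 and 215. Add deeper cuts, including one that removes the branched region. For each, calculate retained activity as (construct − empty vector)/(full length − empty vector), with a cutoff based on the scatter of your controls.

Your provisional boundary is the end of the shortest reproducibly active construct, ideally with active neighbors. If 1–222 works, everything after 222 is dispensable in this reporter, despite your three failures. Stop only when deeper cuts, including loss of the next whole domain, stay inactive.

Evidence for such recovery is limited, and misfolding is an unproven explanation. These few clones will check your case. If none is active, your original boundary stands.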